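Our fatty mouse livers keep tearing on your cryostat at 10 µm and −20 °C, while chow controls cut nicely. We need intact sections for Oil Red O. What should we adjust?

Cut colder. Fat stays soft at −20 °C, so steatotic liver tends to smear and tear where lean liver cuts well. Start with the specimen at −25 °C, moving toward −30 °C if needed, and let blocks equilibrate for 20 to 30 minutes. Chill the blade and anti-roll plate too.

Use a fresh blade and a slow, steady stroke. If sections still tear, try 12 to 14 µm, keeping the same thickness for controls because it affects Oil Red O quantification. Collect on charged slides and air dry for 30 minutes before formalin fixation.

The damage tells you what to change next. Smearing or bunching means too warm, cracks parallel to the blade mean too cold, and a tear that stays in one place suggests a nick in the blade or plate. Holes throughout suggest ice crystals, so freeze future samples in OCT using chilled isopentane.

If that fails, fix fresh pieces in 4% paraformaldehyde overnight at 4 °C, sink them in 15% and then 30% sucrose, and embed in OCT. Treat both groups alike, and avoid ethanol and xylene, which extract the lipid. Cut the controls first, then cool the cryostat for all the fatty blocks.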